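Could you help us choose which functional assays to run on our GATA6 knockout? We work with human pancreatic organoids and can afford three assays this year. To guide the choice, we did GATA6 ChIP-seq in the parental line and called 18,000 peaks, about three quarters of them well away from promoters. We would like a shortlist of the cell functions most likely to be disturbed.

Your peaks come from DNA that was crosslinked to GATA6, largely at candidate enhancers, and they carry no record of which genes those enhancers serve. The shortlist therefore depends on how we assign genes. Choosing the adjacent gene every time can hide functions such as chromatin organization. Accepting only documented connections discards much of your signal, because the catalogs are incomplete. I would combine the two.

1. Allocate peaks within 5 kb of a transcription start site to the closest gene.
2. Assemble CAGE enhancers and DNase hypersensitive sites from many human cell types, minus promoter windows. Retain their deposited widths, as stretching them to 1 kb tends to weaken enrichment results.
3. Attach every target found by direct ChIA-PET contact, CAGE correlation or DNase correlation, even when an enhancer has several.
4. Allocate all other peaks by nearest start site, leaving no part of the genome unassigned. Without this step, you should not expect the links to outperform simple proximity.
5. Test GO processes in Poly-Enrich, which adjusts for the length allocated to each gene.
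6. Check the map before buying reagents. For GATA6 and other factors, label their annotated biological processes of 15–2,000 genes as positives, and sample an equal number of similarly sized negatives that are not close relatives. Average F1 = 2TP/(2TP + FP + FN), at FDR < 0.05, over ten samples. Compare with proximity by paired Wilcoxon test on matching peak sets, then confirm on unused factors.
7. Group your significant terms into themes, and pick the three best supported that you can assay.

With promoters included, the improvement will probably be small, though it could change a borderline choice. Treat the themes as hypotheses, since annotations only approximate regulation. Spend your budget on the assays, because new organoid looping data are unlikely to improve this shortlist.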